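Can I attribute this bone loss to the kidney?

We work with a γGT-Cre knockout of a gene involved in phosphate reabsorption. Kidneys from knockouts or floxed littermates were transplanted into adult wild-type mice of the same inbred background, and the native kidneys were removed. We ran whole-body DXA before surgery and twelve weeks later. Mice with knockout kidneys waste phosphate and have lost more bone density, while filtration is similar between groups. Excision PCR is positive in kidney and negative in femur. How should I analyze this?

Compare final density between the graft groups, adjusting for baseline density, and read the difference as an effect of the kidney. Whole-body values need extra care in mice that carry γGT-Cre themselves, because it can recombine in the spine while the femur tests negative. In those animals you would assay spine separately and look for vertebral and tail malformations. Your scanned mice are wild-type recipients, however, so their spines developed with neither Cre nor a floxed allele. That workup is unnecessary here. Report the adjusted difference and its confidence interval alongside the phosphate data.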